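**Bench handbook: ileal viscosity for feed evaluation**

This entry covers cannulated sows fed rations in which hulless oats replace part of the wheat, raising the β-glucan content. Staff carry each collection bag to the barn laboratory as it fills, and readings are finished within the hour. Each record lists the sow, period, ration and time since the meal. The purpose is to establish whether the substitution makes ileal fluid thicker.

Use the standard unheated assay. An additional reading after 10 minutes at 80°C is meant for digesta that has been frozen, where β-glucan thickening can go undetected. Collections read within the hour have had no such storage.

1. Mix the bag before subsampling, because solids and liquid separate on standing.
2. Centrifuge without delay for 10 minutes at 12,000 × g. Particles disturb the measuring gap, and waiting allows microbial enzymes to degrade the polymer.
3. Equilibrate the clear fraction to 39°C on the viscometer, so that the value applies near a sow's body temperature.
4. Apply one fixed shear rate, such as 129 s⁻¹, and record it, since apparent viscosity varies with shear.
5. Compare the oat and wheat rations at matching times after the meal, allowing for sow and period, because repeat collections are not independent. Log-transform widely spread values to even out the variance.
6. Enter the result as fresh supernatant viscosity, so that readers know the effect of insoluble matter is not included.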